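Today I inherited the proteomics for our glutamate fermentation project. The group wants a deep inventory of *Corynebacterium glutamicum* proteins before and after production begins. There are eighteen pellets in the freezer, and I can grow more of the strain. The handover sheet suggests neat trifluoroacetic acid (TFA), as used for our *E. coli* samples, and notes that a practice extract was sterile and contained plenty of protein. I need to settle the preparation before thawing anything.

Neither observation tells me how many peptides I will identify. *Staphylococcus aureus* can pass both checks after TFA and still give only about a third of the identifications that bead-beating provides. The evidence is narrow, and incomplete wall disruption is only a suspected cause, so I cannot predict what my organism will do. I need peptide counts from this strain itself.

1. I will divide one fresh culture into six pellets of about 2 OD units.
2. Three will get 50 µL of neat TFA for 5 minutes at 55 °C, followed by 450 µL of 2 M Tris base.
3. The others will get 500 µL of 2% SDS and 10 minutes at 95 °C. I will beat them with 0.1 mm silica beads at 6.5 m/s, three times for 45 seconds with 90-second rests, then collect the supernatant after 5 minutes at 10,000 × g.
4. From each extract, I will bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol, washing three times with 80% ethanol and once with acetonitrile.
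5. After reduction and alkylation, I will digest overnight at 37 °C with 1:50 trypsin.
6. I will run equal peptide loads under identical settings. Match-between-runs stays off, or good runs could lend identifications to poor ones.
7. I will compare fully cleaved peptides, replicate precision and coverage, meaning proteins with at least two peptides divided by protein-coding genes.

Coverage of 35–55% is common for single runs, but the paired result decides. If depth is comparable, TFA wins on speed and cost. Otherwise, all eighteen pellets get bead-beaten.

I won't count on hotter acid as a rescue, since more than 2 minutes at 85 °C causes substantial hydrolysis. Any altered conditions would need an unspecific search showing about 94% or more tryptic peptides. I will also confirm inactivation separately for whichever preparation I choose.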